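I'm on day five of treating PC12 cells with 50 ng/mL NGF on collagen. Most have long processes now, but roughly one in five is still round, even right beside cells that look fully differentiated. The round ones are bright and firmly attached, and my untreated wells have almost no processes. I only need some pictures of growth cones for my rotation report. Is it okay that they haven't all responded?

Yes, that's normal. PC12 cultures are heterogeneous, and about 80% with processes by day five is a good response. Bright, firmly attached round cells are most likely healthy slow responders or nonresponders, and your untreated wells show that the outgrowth depends on NGF.

I'd take the pictures in the next day or two, before the neurites form a network and free tips become hard to find. Until then, keep replacing the medium with fresh NGF every two to three days. Look in sparse areas for flattened, fan-shaped tips that aren't touching other cells. Live phase contrast at 40x may be all you need.

For finer detail, fix in warm 4% paraformaldehyde with 4% sucrose in PBS for 15 minutes, permeabilise with 0.1% Triton X-100 for five minutes, and stain with fluorescent phalloidin for about 30 minutes to show the filopodia and lamellipodia. Add liquids slowly down the wall and skip the rinse before fixing, because growth cones collapse easily. A 60x oil objective is ideal if the cells are on coverslip glass, but it won't focus through ordinary culture plastic.

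Take some live pictures first as insurance, including treated and untreated fields at low magnification, and add scale bars for the report.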